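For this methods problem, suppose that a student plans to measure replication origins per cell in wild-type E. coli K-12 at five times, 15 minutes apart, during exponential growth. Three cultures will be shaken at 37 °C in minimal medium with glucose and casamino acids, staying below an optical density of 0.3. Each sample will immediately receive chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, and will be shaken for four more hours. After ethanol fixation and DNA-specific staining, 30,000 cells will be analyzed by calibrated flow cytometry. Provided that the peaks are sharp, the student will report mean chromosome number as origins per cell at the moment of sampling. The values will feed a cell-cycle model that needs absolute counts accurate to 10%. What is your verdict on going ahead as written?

Chromosome number after runout equals origin number at sampling only if existing forks finish, division stops, and new initiations stop promptly.

Most of your design supports this. Low-density cultures should be close to balanced growth, four hours is ample for runout, and sharp, calibrated peaks would argue against stalled forks. Cephalexin acts directly on septum synthesis, although a few nearly divided cells may escape. Counting error with 30,000 cells is negligible.

The weaker point is how quickly initiation stops. The usual runout uses rifampicin, which blocks transcription needed for initiation itself. Chloramphenicol blocks protein synthesis, so cells that already have enough initiation protein may still fire their origins. Your high dose should stop translation rapidly, but it does not remove existing DnaA or block that transcription.

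Would sharp peaks expose such escape? Not necessarily. A cell that fires all four origins after sampling and completes replication lands cleanly in the eight-chromosome peak. Three cultures and five time points could all share that bias and agree beautifully.

The margin is also small. If initiation effectively continues for a delay d, the count is inflated by about 2^(d/τ), where τ is the doubling time. Assuming a 30-minute doubling time, the entire 10% allowance is used by a delay of 30 × log₂(1.1) ≈ 4.1 minutes. I do not know the delay in your strain, but nothing stated excludes one that long.

I would not go ahead as written. Replace chloramphenicol with rifampicin at about 300 µg/ml and keep the cephalexin. Because rifampicin must also enter quickly, first check on a split culture that doubling its dose does not lower the mean count. I expect chloramphenicol to err high, though results on this differ between labs and I am unsure whether the error would exceed 10%. I am moderately confident that the revised protocol will meet your tolerance.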